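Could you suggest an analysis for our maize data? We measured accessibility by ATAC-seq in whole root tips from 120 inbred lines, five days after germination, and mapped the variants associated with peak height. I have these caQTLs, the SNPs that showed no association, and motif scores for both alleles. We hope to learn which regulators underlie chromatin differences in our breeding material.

Test each root cell type separately, taking both caQTLs and non-associated controls only from its open regions. Get those regions from any good single-cell ATAC atlas of maize root tips at your stage, even from another line.

For every motif and region set, compare the fractions of caQTLs and controls altering the motif with Fisher's exact test, then correct across all combinations.

Pooling dilutes an endodermal regulator with irrelevant variants from other cells' peaks. Restricting the controls too prevents motifs that are merely common in endodermal regions from looking like hits.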